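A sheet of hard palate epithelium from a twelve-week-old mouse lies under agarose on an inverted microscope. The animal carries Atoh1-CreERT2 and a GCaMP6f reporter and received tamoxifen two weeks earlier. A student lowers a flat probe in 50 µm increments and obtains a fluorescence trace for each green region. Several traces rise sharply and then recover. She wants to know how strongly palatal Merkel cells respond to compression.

A GCaMP signal reports calcium in whichever cell expresses the sensor, and in the palate both Merkel cells and other epithelial cells respond to compression.

Let p be the share of a region's baseline fluorescence that comes from Merkel cells. If their fractional response is M and that of the other labeled cells is N, the region gives:

ΔF/F0 = pM + (1 − p)N.

Reading this as M is safe only when p is near one. With Atoh1-CreERT2 in adult oral tissue, p may be nearer a tenth, giving 0.1M + 0.9N. A convincing trace can then appear even when M is zero. Motion controls cannot remove N, because it is a true calcium response. The procedure follows from this.

1. Raise p by choosing VGLUT3-Cre, whose labeled palatal epithelial cells are nearly all Merkel cells, although it also marks some sensory neurons. More tamoxifen is unlikely to help, since it can increase both kinds of label.

2. Check p approximately by staining whole mounts for GFP and the Merkel marker keratin 8 (K8). Calculate double-positive cells divided by GFP-positive cells, or the equivalent areas. Dividing by K8-positive cells instead gives coverage, which cannot establish a signal's source. Evidence on the Atoh1 driver is sparse, so let this stain decide for your cross.

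3. Keep neighbors out of each trace by outlining single bodies 9–12 µm wide and omitting irregular patches. In gingiva, also require clustering.

4. Record from flat palate behind the rugae, peeled after 1–1.5 hours in room-temperature dispase and mounted basal side down under 1.5–2% low-melting agarose. Apply increasing one-second presses 45–90 seconds apart, then confirm viability with 75 mM KCl.

5. Align the images, remove blurred frames and cells that never recover, subtract background, and calculate (F − F0)/F0, with F0 as baseline.

The student's present traces estimate M only for individual cells confirmed to contain K8.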